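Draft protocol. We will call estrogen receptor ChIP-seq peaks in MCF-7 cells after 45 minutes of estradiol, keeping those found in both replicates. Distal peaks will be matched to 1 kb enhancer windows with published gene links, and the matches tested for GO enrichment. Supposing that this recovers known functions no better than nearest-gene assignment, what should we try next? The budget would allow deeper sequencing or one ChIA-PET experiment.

Comments. The matching step has no provision for inputs that find no match. Any lookup built that way passes the holes in its reference on to the result, and improving the inputs does little, because the new ones fall through the same holes.

Here, genuine receptor sites disappear whenever their enhancer lacks a published target. The resulting weak enrichment could easily be blamed on the ChIP or on links from the wrong cell type. Deeper sequencing would leave the gaps in place, and new loops are rarely worth buying for enrichment, since pooled maps do about as well as cell-matched ones.

What lets a link map surpass nearest-gene assignment is a default for unmatched peaks. The windows also need changing, for the empirical reason that extended enhancers usually perform worse. I would make these revisions before spending anything:

1. Restore the original boundaries of the pooled DNase and CAGE enhancers, and trim away promoter windows.
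2. Assign peaks within 5 kb of a start site to the nearest gene, unless only distal regulation is of interest.
3. Link enhancers through ChIA-PET contacts, CAGE correlations and DNase correlations, allowing several targets.
4. Give every remaining distal peak to the gene with the nearest start site.
5. Rerun with Poly-Enrich at FDR < 0.05, alongside the nearest-gene baseline on the same peaks.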